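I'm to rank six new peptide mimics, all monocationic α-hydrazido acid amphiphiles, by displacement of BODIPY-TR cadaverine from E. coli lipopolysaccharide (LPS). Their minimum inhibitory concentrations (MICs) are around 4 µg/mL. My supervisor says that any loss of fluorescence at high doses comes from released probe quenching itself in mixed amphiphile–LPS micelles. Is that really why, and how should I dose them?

That explanation is possible but hasn't been shown. Precipitation with the probe or direct quenching could also be responsible. What I can plan around is that this class gives rising fluorescence up to about the MIC, then a fall at two to three times it, even below the compound's own critical micelle concentration.

I'll titrate each mimic from 0.5 to 16 µg/mL, with and without LPS, and stay below any peak. A fall without LPS too means lower doses or another assay. If I can't do that, I'll first try 0.5, 1, 2 and 4 µg/mL. I'll rank on the rising portions at matched molarity.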